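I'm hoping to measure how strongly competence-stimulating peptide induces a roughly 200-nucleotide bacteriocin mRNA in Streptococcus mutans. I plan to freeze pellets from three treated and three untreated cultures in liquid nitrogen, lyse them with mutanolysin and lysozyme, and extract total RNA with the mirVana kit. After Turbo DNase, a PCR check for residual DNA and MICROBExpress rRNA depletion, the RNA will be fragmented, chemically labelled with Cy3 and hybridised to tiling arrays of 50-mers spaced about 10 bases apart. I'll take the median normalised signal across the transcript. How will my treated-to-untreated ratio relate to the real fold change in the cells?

A 200-nucleotide message sits near the cutoff of many silica cleanups, so I first considered whether you would lose it. However, the mirVana total RNA procedure uses enough ethanol to retain much smaller RNAs, and MICROBExpress removes rRNA by sequence-specific capture, followed by a precipitation that recovers this size well. Even a partial loss would cancel between treatments unless it pushed the signal into background.

The lysis enzymes need thawed cells, which gives RNA some time to turn over before denaturation. Equal fractional decay also cancels, so distortion requires the two groups to behave differently. That is probably a modest effect beside strong bacteriocin induction, provided digestion is brief and matched. DNase treatment and your PCR check cover DNA that could inflate the untreated signal, while fragmentation and Cy3 labelling act on the same sequence in both groups.

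The array surface matters more at the extremes. About 15 overlapping probes will fit within the transcript, giving a stable median, but they all have a background floor and a signal ceiling. For example, a true rise from 100 to 10,000 units reads as about fiftyfold if 100 units of background remain in each. Modest induction of a well-detected message suffers little.

Your ratio should therefore be a sound estimate of the real change in transcript abundance, with the usual array tendency to understate very large inductions. The short length should not hide or bias it. If untreated probes sit at background or treated probes saturate, report a lower bound and use RT-qPCR for the exact magnitude.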